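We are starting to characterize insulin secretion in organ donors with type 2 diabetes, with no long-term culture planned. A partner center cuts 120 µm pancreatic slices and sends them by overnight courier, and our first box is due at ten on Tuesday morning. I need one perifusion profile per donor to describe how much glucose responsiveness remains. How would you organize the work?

Most people would unpack, wash and perifuse immediately to catch the tissue at its freshest. However, newly delivered slices respond about as weakly as newly cut ones, even after washout, so you could blame diabetes for a handling effect.

Test on Wednesday, about 24 hours after arrival. Time in transit does not count. Meanwhile, keep the tissue well oxygenated on coated, gas-permeable 35 mm dishes, each holding up to three slices in 1 mL of medium with 5.5 mM glucose and protease inhibitors. Use a humidified 30 °C incubator and feed every 8–12 hours.

Then give 60–90 minutes of shaking and a 90-minute flush at 100 µL/min, both in 37 °C Krebs buffer with 3 mM glucose. Sample every minute through basal glucose, 16.7 mM glucose, basal again and 30 mM KCl. Report absolute insulin and each fraction divided by the basal mean.

Recovery from shipping is inferred from sparse evidence on cutting. Check it in your diabetic tissue by dividing an early shipment between arrival-day and next-day runs.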